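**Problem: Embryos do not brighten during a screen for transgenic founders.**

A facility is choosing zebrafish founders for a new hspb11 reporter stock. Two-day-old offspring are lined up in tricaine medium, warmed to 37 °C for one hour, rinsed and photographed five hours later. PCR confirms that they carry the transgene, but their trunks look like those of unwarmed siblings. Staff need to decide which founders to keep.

**Likely cause:** The anesthetic was present during warming. Mild heat seems to drive hspb11 reporters through extra muscle contractions, so a good line can look unresponsive when its embryos are held still with tricaine. Rinsing afterward comes too late.

**Remedy:** Keep all the founders and rescreen, withholding tricaine until photography.

1. Divide each founder's carrier offspring into warmed and unwarmed sets of 20–30 in ordinary medium. Prepare a matching pair with 640 μM tricaine during the treatment hour as a diagnostic.
2. Apply 37 °C for one hour, watching for increased movement in the drug-free dish.
3. Wait 4–5 hours, anesthetize, and measure identically positioned trunks.
4. For each pair, calculate the warmed mean divided by the unwarmed mean.

**Interpretation:** Favor founders whose offspring brighten clearly without tricaine. If their anesthetized siblings stay near a ratio of one, the screening procedure explains the failure.

**Caution:** This heat behavior is known from a single line. New insertions may differ, which the diagnostic pair will help reveal.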